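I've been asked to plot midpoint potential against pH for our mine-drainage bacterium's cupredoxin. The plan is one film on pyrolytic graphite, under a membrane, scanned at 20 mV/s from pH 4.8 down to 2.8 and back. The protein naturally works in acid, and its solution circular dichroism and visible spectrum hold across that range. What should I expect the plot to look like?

Both reasons for confidence, the habitat and the spectra, describe the protein somewhere other than where I'll measure it. Once a molecule lies against a solid, its shape depends on those contacts as well as on its own internal ones. A change of charge that is harmless in solution could then push it into a shape it can't leave.

In my cell, that would be graphite acting on the cupredoxin as the acid protonates it. I couldn't deduce the threshold, but this pairing is known to lose nearly all its wave by about pH 3.5, with no recovery at 4.8. So I expect a few good points, then remnants, and no usable return leg. Fitting those remnants could give me a bend that I'd mistake for a pKa.

Being folded in acid doesn't protect a protein from permanent inactivation on an electrode. It probably stays there in an altered form, which the membrane can't prevent. I'll treat every descent as possibly final and measure the limit on our own graphite.

I'll get the essential data at 4.8 first, then use separate films for 4.5, 4.2, 3.9 and 3.6. Each goes back to 4.8, where I'll calculate final over initial baseline-subtracted peak area. A control gets the same swaps at constant pH. Only clear waves from films that recover about as well as that control will go on the plot.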